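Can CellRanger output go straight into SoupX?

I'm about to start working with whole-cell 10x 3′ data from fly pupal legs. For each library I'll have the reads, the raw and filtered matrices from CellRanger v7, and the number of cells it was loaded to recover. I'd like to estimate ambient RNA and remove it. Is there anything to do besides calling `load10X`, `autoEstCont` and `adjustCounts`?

In this kind of library, CellRanger v7's filtered matrix routinely holds more barcodes than the loading predicts, and the surplus has low UMI counts. Sometimes treating those barcodes as cells drives up the result of `autoEstCont`, and an overestimate makes `adjustCounts` take away too much. The increase can be severalfold, although evidence for that size is slim, so measure it in your own data.

Start with a histogram of log UMIs per called barcode, and look for a low peak beside the main one. Next, rank barcodes by UMI total and make a few cell sets near your expected recovery, say 1.0, 1.2 and 1.4 times that number. Run SoupX on each set and on the default calls, supplying the same raw matrix throughout.

If every estimate is low (whole cells tend to sit at 10% or less), SoupX needs no cap. If every estimate is high, turn your attention to real contamination or the marker genes being used.

If trimming brings the estimate down to a plateau, check what the trimmed barcodes express. They could include real cells with little RNA. When they have distinct markers, the first thing to try is keeping them, estimating from confident cells, and passing that value to `setContaminationFraction`.

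When they have no distinct markers, this recipe is workable:

1. Rerun `cellranger count` with `--force-cells` at about 1.2 times expected recovery.
2. Confirm that the low peak has shrunk but still shows. If it doesn't show, go up to about 1.4 times.
3. Run your three SoupX functions on the new output.
4. Filter out the rest of the low peak, for instance at the dip between the peaks.
5. Keep cells with at least 450 genes and no more than 10% mitochondrial reads.

Make the decision one library at a time, and look over the low peak even in those you leave uncapped.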